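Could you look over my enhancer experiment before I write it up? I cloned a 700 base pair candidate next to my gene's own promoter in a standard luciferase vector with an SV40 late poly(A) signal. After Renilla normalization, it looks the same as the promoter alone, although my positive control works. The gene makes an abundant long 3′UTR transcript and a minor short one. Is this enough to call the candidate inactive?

So far you can report no detected transcriptional enhancement, with processing untested. Some enhancers improve cleavage at weak polyadenylation sites, and SV40 is too efficient to reveal this. Few examples are known, so check yours directly.

Remake both plasmids, swapping out all of the SV40 signal for roughly 100 base pairs spanning your gene's proximal site and its processing elements. Run all four at equimolar doses. If the enhancer raises output only with the proximal site, suspect processing and confirm that read-through falls. Then disrupt the endogenous enhancer and measure isoforms and total mRNA, including under stimulation.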